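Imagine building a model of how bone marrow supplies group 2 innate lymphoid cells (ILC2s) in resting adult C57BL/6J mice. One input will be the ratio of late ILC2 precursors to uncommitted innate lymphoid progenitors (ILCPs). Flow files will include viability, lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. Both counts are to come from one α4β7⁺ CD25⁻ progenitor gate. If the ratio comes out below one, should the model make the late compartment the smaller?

That depends on whether the shared gate retains both populations equally. Let L and U be the numbers of late precursors and ILCPs, and let a and b be the fractions of each that pass the α4β7 threshold. Then:

Measured ratio = (aL)/(bU) = (a/b) × (L/U).

The gate cancels only when a equals b. In resting adult C57BL/6J marrow, ILCPs are α4β7-high and late precursors are α4β7-low, so a is less than b and the measured ratio is too small. The model could then acquire a bottleneck created by the analysis. No dependable value of a is available to borrow, so obtain L and U directly.

1. Begin with viable single cells lacking the lineage markers CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. Retain CD127⁺ CD135⁻ cells at every level of α4β7.
3. Restrict these to ST2⁻ IL18Rα⁺ cells. Drop the CD25 criterion, which fails to remove about a twentieth of ST2⁺ ILC2s in this tissue.
4. Count PD-1⁻ IL17RB⁺ events as L and PD-1⁺ IL17RB⁻ events as U. Keep the double-positive early precursors separate.
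5. Calculate L/U for each mouse.

To see how much the original plan would distort the input, use a few mice and establish background with controls that leave out one antibody at a time. Verify that ILCPs are bright for α4β7, repairing the stain first if they are not. Apply the intended threshold and divide each gated count by its ungated count to get a and b. The gate is harmless only if it loses few cells.

Treat L as a compartment defined by markers, since it could contain differentiated ILC2s without ST2. Give the model the ratio from step 5, and let that value decide which compartment is smaller.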